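A clinician would naturally assume that ticking "previous fracture" in the Canadian FRAX calculator accounts for a patient's old breaks. Yet that box merges histories with different consequences, and it underestimates risk after vertebral or multiple fractures. One figure for a mixed group plays down whatever is exceptional within it.

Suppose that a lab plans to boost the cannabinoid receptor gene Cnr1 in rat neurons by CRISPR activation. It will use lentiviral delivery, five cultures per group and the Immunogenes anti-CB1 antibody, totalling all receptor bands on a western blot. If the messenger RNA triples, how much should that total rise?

The total is the tick box, and the bands are the histories filed under it. Should only a minor band respond, the total will rise far less than that band does, and a working method might be abandoned. Clinicians can repair their estimate with set multipliers, but no such correction is established for this blot.

Mouse neurons give grounds for suspicion. There, activation can strengthen this antibody's faint 45 kDa band two- to fivefold and leave the dominant 33 kDa band flat, even though both vanish without the gene. Similar behaviour in rats might give a total well short of double, but findings are mixed even in mice, and a pilot must settle it. The lab should confirm that no band is saturated, calculate a loading-corrected fold change for each, and verify whichever responds in fresh cultures, reporting the unchanged bands too.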